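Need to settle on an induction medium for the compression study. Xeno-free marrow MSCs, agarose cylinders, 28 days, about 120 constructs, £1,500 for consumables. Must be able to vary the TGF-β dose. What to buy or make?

I'll make the medium in house, include 5% of our defined expansion medium throughout, and add TGF-β3 separately. That gives me control of the dose, and a commercial xeno-free medium would probably exceed the budget at this volume. Without the supplement, marrow MSCs expanded serum-free can die in agarose, even in medium that suits pellets.

1. The base will be high-glucose DMEM with 5% expansion medium, stable glutamine, 1 mM pyruvate, 1% recombinant ITS, 1.25 mg/mL human serum albumin, about 5 µg/mL linoleic acid, 40 µg/mL proline and antibiotics. Standard ITS+ is out because it contains bovine albumin.

2. At each feed I'll add 100 nM dexamethasone, 50 µg/mL ascorbate-2-phosphate and animal-free TGF-β3 from frozen aliquots. Doses of 0, 1, 3 and 10 ng/mL are a sensible start, since the full dose may mask a loading response. I'll check whether the expansion medium contributes any TGF-β.

3. Assuming 50 µL constructs with a million cells each, I'll allow 1.5 mL per construct, changed three times weekly. Twelve feeds for 120 constructs come to about 2.2 L, so I'll buy for 3 L and make it up weekly.

4. Four equal dose groups will use about 8 µg of TGF-β3, or 22 µg if everything gets 10 ng/mL. I'll order 20 to 25 µg from one lot for the dose series, reconstitute as directed with human albumin as carrier, and store single-use aliquots at -80 °C in low-binding tubes.

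5. Pending quotes, I'll allow £500 for TGF-β3, £250 for ITS and albumin, £250 for DMEM and the other supplements, £100 for 150 mL of expansion medium, and £200 for agarose and plastics. That leaves £200 in reserve.

Before ordering, I need to check the working volume of the compression chambers, because 3 mL per construct would double the medium and growth factor. Unloaded controls must get the same volume.

A commercial xeno-free medium is only worth it if it comes without TGF-β and the quote fits. TGF-β1 is a reasonable substitute if cheaper, provided I use it throughout. First I'll run a few agarose constructs for 21 days at 0 and 10 ng/mL to confirm that these cells respond. The 5% is a starting point for SPE-IV and other media may differ, so I'll check live/dead staining around day 10 with and without it.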